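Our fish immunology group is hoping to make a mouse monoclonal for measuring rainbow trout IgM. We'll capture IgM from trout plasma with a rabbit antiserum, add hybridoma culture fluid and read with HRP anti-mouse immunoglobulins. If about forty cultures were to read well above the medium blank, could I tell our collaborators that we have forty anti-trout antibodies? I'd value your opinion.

Call them candidates until you have tried an irrelevant mouse IgM. With goat anti-human IgM capture of human B-cell lysate, IgM-secreting hybridomas read positive whatever their specificity, even with adsorbed reagents. Your rabbit serum and trout antigen may behave differently, but a medium blank can't tell you.

Put irrelevant mouse IgM and IgG through the full ELISA at the concentrations you expect in culture fluid, with and without plasma. If both are negative, carry on with your screen and the usual confirmation.

If the IgM is positive, some of the forty could simply be IgM producers. Add plates detected with protein G-HRP, using F(ab')2 capture because protein G binds intact rabbit IgG. Include plasma-only wells to check their background. This assay drops every mouse IgM signal, including any from real anti-trout clones.

Continue the anti-mouse plates for their broader subclass detection, and isotype before rejecting anything, since protein G can underread an IgG. Finally, retest the hits without plasma and move the plasma-dependent IgG cultures into specificity testing.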